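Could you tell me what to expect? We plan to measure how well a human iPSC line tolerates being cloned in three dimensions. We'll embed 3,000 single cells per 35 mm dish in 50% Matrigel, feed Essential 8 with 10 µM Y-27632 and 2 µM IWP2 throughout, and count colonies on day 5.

Most people would worry about drift towards mesoderm, but your continuous IWP2 is there to suppress that.

I'd look at the pairing of a stressful procedure with a stripped-down diet. Whatever the diet fails to supply tends to get blamed on the procedure. Mouse pups separated from their mothers and weaned early are small and high in stress hormone on recovery gel, yet near normal on moistened chow, possibly because the gel underfeeds them.

Your stress is isolation, and your diet is Essential 8, which has no albumin. You may get few colonies and wrongly decide that the line tolerates cloning badly.

Y-27632 alone can fail to rescue cells embedded this sparsely. Adding albumin can raise survival to about that with 10% CloneR, though nobody has established why. Dissolve 100 mg of serum albumin in 10 mL of Essential 8, filter it, and add both inhibitors at your planned doses. Seed in this, and withdraw the albumin after 24 hours. Results vary between labs, so count triplicates with Y-27632 alone, albumin alone, both, and CloneR before putting a figure on your line.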